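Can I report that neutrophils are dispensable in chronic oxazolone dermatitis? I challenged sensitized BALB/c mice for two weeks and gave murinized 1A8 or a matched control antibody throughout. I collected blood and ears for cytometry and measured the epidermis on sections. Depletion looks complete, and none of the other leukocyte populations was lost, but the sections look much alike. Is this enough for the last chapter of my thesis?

Not yet, because you have only looked for losses. This antibody can increase monocytes in blood and inflamed skin, and they could be supplying the inflammation that neutrophils normally would. The evidence is limited and compensation is unproven, so start with your own counts.

Within live CD45+ CD11b+ cells, count CD115-positive monocytes per microliter of blood and Ly6C-high monocytes per ear. Divide each depleted mean by the oxazolone-treated control mean and calculate a confidence interval. Avoid percentages, which rise automatically when neutrophils vanish. Also confirm that your neutrophil gate does not use Ly6G, since the injected antibody masks it.

Ratios close to one with tight intervals settle this concern, whereas wide intervals leave it open. If either compartment shows a rise, rerun the experiment with rat 1A8 and its own isotype group. Count both populations again, because the rat antibody depletes less efficiently and may not always spare monocytes. If thickening persists with skin neutrophils substantially reduced and monocytes steady, you have grounds to argue against a neutrophil contribution.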